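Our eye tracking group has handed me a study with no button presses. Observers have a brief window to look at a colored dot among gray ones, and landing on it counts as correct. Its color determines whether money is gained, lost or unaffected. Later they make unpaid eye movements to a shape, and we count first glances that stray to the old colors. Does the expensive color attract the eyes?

Most people would fine failed eye movements more heavily to keep observers looking, but that rewards looking at the expensive color. I'll make every failure worth zero. Landing on that color loses 10¢ eight times in ten and otherwise wins 10¢. Gain reverses this, and neutral pays nothing. I'll leave the rules unexplained. People pressing buttons largely persist under such payoffs, but gaze needs a pilot. Whichever color has the fewest landings comes next, equalizing practice. Afterward I'll ask what controlled the money, since extra loss capture among observers mentioning color would suggest purposeful holding back.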